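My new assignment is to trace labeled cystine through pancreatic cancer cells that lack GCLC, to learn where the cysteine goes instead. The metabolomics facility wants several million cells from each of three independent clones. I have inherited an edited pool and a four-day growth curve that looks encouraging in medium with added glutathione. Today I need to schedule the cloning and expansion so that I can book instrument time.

Curves like this come from brief cultures in which unedited neighbors help the knockouts. Even pure knockouts grow for days on glutathione alone, yet scarcely form colonies, leaving me nothing to trace. Their death is chiefly apoptotic, so ferroptosis blockers miss it, and glutathione ethyl ester is no assured refill. I will clone and expand in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, matching the parental medium because thiols affect cystine handling. Since labs disagree, I will check colony formation at days 10 and 17 before booking.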